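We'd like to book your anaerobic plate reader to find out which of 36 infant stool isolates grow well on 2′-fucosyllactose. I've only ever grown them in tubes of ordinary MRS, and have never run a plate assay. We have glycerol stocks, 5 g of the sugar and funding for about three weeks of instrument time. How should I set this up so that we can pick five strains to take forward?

I'd screen all 36 in sugar-free MRS at two concentrations of 2′-fucosyllactose (2′-FL), then retest the best ten. Ordinary MRS contains 2% glucose, so buy or make a version without it, and add 0.05% cysteine hydrochloride. Filter-sterilise a 10% stock of 2′-FL and add it after autoclaving. At 200 µL per well, the whole project should use under 2 g.

Before your booking starts, streak the stocks anaerobically on MRS with cysteine to check purity. Leave media and plastics in the chamber for at least a day. Grow single colonies through two overnight cultures, wash in sugar-free medium, and inoculate at an OD600 of about 0.05.

Start with a practice plate, testing a few isolates and a known user, such as Bifidobacterium longum subsp. infantis ATCC 15697, on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% 2′-FL at constant medium strength. Final OD can peak and then fall as 2′-FL rises, so the customary 2% can make a good grower look mediocre, though your isolates may differ. Screen near your peak, perhaps 0.6 to 0.8%, and at one higher concentration.

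Run plates at 37°C for 72 hours, since growth can pause and resume, reading OD600 every 30 minutes after a brief shake. Fill the outer wells with water and use a clear seal to limit evaporation, checking for fogging.

Next, test each isolate on both concentrations, lactose and no sugar. Lactose shows that the cells are healthy, while the sugar-free wells measure background growth, which can be appreciable in MRS. Include uninoculated blanks and the known user on every plate. Twelve isolates fit per plate, so allow nine days for three runs, incubating duplicate plates in the chamber for endpoint readings.

Spend the remaining time retesting the best ten and any borderline isolates across the concentration series, from three independent cultures, using endpoint plates for overflow. Rank them by peak OD gain over the sugar-free control, noting the concentration and using growth rate and lag to break ties. Strong users usually approach their lactose density. Check final pH too, since clumping distorts OD, and freeze supernatants to confirm consumption by HPLC.

Identify the finalists before choosing five, and favour different infants or species so that you don't take the same strain forward twice.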